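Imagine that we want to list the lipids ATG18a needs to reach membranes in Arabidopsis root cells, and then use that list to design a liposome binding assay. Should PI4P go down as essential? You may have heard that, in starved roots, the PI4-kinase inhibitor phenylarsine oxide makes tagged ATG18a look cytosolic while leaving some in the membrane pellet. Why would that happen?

The two methods detect different things. A punctum requires enough fluorescence in one place to stand out, whereas a pellet collects whatever sediments. The mismatch is real, but its cause is unsettled. Perhaps ATG18a sits on arrested precursors too tiny to show as spots. Or perhaps recruitment does fail, and this thiol-reactive drug makes the protein aggregate or cling to other membranes.

So fractionate roots alongside your imaging, starved and fed, with and without inhibitor. Clear each lysate twice at 1,600 × g for 15 minutes, add 1% Triton X-100 to half, and spin at 137,000 × g for 20 minutes. Blot the lysate and both fractions for ATG18a and for membrane and soluble markers, and measure ATG8 lipidation separately.

Does the retained signal need starvation, and does detergent release it with the membrane marker? Then you have membrane association, though you haven't identified the membrane. Otherwise, don't count it as recruitment.

While images and pellets disagree, we report both, list the PI4P requirement as unresolved and make our liposomes both with and without it.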